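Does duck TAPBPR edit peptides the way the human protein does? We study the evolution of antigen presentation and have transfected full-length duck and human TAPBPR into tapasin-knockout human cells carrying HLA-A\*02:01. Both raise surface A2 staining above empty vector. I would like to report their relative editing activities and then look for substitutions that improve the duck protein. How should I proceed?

Your staining shows rescue, but you need different constructs to attribute it to editing. With its own transmembrane domain and tail, human TAPBPR stays mostly in the ER and Golgi. There even TN6, an interface mutant that has lost binding to folded MHC-I, restores surface A2, probably by chaperoning nascent molecules. The duck protein could be doing the same.

1. Keep your present constructs for questions about chaperoning. Compare them with empty vector and, ideally, a mutant with a disrupted core.
2. Fuse each luminal domain to the HLA-G transmembrane domain so that it can reach the cell surface. This is the decisive change, because it makes rescue by the human protein sensitive to TN6.
3. Run human wild type and TN6 in both formats. Within each, calculate (mutant − vector)/(wild type − vector) from fluorescence. Expect TN6 to score high with the native anchor and near zero as a chimera. If chimeric TN6 rescues, make no editing claim.
4. Measure total and surface TAPBPR. An ortholog can fail as a chimera yet catalyze exchange when purified, possibly because abundant intracellular protein traps MHC-I.
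5. Once the duck chimera works, mutagenize its interface and sort for high A2. Favor tolerant positions and substitutions that enrich more in the chimera than in the native format. Start near the MHC-I α2 helix.
6. Test purified ectodomains by polarization, loading fluorescent peptide onto A2 that holds a moderately stable placeholder with little spontaneous exchange. Fit one exponential per TAPBPR concentration and compare slopes of apparent rate against concentration.

The TN6 pattern rests on overexpression in one cell line with A\*02:01, so do not assume that equivalent duck mutations behave identically. Check their binding to folded A2 directly, and repeat step 3 for any new allotype.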